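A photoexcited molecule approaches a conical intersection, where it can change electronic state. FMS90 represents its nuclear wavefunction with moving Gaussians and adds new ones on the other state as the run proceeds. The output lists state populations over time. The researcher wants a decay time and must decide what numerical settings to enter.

Population flows only into basis functions that exist, so begin with how a child function is admitted.

To receive amplitude, it should resemble its parent. Call their absolute overlap at the spawning point P. To add something new, it should differ from the current basis. Call its largest absolute overlap with that basis, after back-propagation to the start of spawning mode, R. FMS90 compares both with one number, giving

R < omax < P.

Each candidate therefore survives only within a window. As omax approaches one, the right inequality fails. As it approaches zero, the left fails. Both limits remove receiving functions and can delay decay, so increasing omax is not a route to convergence. The surviving basis can still conserve norm and energy.

An intermediate value follows, although the working range of 0.4 to 0.6 is empirical. Choose from it, and verify stability across it with identical initial conditions.

By contrast, the trigger |coupling| > csthresh is one-sided. Converge that more influential parameter by lowering it until spawning starts at each coupling peak's onset.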